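CC1 staining is supposed to pick out oligodendrocytes, which insulate nerve fibres. I read that a day after mouse spinal injury it can label nearby neurons too, and nobody knows why. Uninjured controls give no hint. Evidently a marker's selectivity depends on the sample it meets.

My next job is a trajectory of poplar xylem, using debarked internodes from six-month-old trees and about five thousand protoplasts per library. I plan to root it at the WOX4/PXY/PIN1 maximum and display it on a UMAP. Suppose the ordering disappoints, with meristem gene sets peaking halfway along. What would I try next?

Before retuning software, I should question the label I imported, since unexpected cells may wear it. These genes are my CC1, and ray parenchyma, which also expresses them, could be my neurons. With most initials lost during debarking, I might be starting at differentiated rays and walking backward through their precursors. That would explain a midway peak. In situ hybridization could mislead me again, as rays reach through the youngest xylem.

Other groups' results conflict, so I need a direct test. I'll microdissect rays, vessels and fibers, with three replicates of about 1.6 square millimeters each from 16-micrometer cryosections. I'll identify clusters by whole-transcriptome correlation and shared upregulated genes. If my root matches rays, I'll make it an endpoint and see whether meristem genes now peak at the origins.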